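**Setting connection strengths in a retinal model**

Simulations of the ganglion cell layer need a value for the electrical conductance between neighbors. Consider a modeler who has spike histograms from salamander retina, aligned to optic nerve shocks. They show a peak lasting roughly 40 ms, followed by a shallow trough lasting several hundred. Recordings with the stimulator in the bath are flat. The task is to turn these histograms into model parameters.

Fitting conductance to the peak can greatly inflate it, because nerve shocks may transiently raise intrinsic excitability. Flat bath controls and absent antidromic spikes do not exclude this. First obtain matched recordings in the gap-junction blocker meclofenamic acid (100 µM), and test peak and trough individually. Typically the trough goes, confirming drug action, and the peak stays. Use the drug-sensitive trough to constrain feedback, and give surviving excitation its own stimulus-linked term, since its cause is uncertain. Without blocker recordings, leave the conductance undetermined by these data. Coupling may still shape natural correlated firing.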